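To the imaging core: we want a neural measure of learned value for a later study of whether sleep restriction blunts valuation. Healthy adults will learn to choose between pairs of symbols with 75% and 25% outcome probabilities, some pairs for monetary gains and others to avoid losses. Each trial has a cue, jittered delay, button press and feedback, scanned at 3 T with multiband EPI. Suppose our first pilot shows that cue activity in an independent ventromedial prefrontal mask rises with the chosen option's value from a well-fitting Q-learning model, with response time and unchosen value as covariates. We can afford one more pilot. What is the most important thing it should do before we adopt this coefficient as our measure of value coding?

Your pilot would show that ventromedial prefrontal activity tracks the model's chosen value. The independent mask removes the worry about circular selection, and the jitter should help separate cue responses from movement and feedback. Signal dropout is common in this region, but a detectable effect argues against it being crippling. Modest errors in learning rate usually leave the value regressor much the same shape.

Now consider what else separates a high-value trial from a low-value one. As people learn a gain pair, they expect more money and also become surer that they are choosing correctly. Ventromedial prefrontal activity could follow either. Including unchosen value doesn't resolve this, because raising chosen value while holding the alternative fixed also makes the decision easier. Response time captures some confidence, but it also reflects attention and motor speed.

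The loss pairs might seem to break the link, since someone can confidently choose an option that still loses money. But people may feel less sure when avoiding losses than when seeking gains, even at equal accuracy. Confidence could then follow value both across learning and between conditions. A well-fitting choice model would not expose this, because it never measures how sure anyone feels.

That ambiguity matters for your eventual comparison. Sleep restriction could change confidence while leaving valuation intact, and a smaller coefficient would then be misread as blunted value coding. Repeating the pilot to establish reliability is tempting, but a confidence signal could be perfectly reliable too.

I would use the remaining pilot to separate value from confidence. Keep the probabilities, add small and large stakes in both gain and loss pairs, and collect a confidence rating after each choice, before feedback. Stakes should move expected value much more than certainty, and in opposite directions for gains and losses. Simulate the design beforehand to confirm that the two regressors are separable, then adopt the coefficient only if a useful value effect remains with confidence in the same model. I am fairly sure this is the best use of the scans, though I can't predict whether your coefficient will survive.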